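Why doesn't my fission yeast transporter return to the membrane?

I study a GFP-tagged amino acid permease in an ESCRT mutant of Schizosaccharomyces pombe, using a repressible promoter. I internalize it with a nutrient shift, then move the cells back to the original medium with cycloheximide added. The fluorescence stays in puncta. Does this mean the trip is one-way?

Puncta persist when cargo cannot leave endosomes, and your inhibitor could be responsible. Cycloheximide prevents detectable Fur4 recycling in a budding yeast ESCRT mutant that normally recycles it well. This may not extend to your permease, so check. Repress the promoter, allow synthesis to subside, and internalize the cargo. Then shift back with and without cycloheximide, keeping repression on. Follow surface fluorescence and uptake, relative to pre-internalization uptake, for an hour. Judge recycling from the untreated half. If only that half recovers, the drug was hiding the return trip.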